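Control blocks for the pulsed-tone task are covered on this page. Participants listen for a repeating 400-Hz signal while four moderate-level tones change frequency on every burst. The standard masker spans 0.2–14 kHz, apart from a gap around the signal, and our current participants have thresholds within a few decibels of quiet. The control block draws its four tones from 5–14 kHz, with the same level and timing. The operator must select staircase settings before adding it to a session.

A hasty forecast of much higher thresholds would overlook where the remaining tones lie. A rise of roughly 20 dB can occur when sparse random tones are confined to about three octaves around the signal, making it hard to distinguish. Here even the lowest masker is more than three and a half octaves above it, so the usual settings apply.

1. Confirm the 5-kHz lower edge in the stimulus file, since the expectation of little masking depends on that distance.
2. Measure the 400-Hz quiet threshold as usual, so that each participant has a current reference.
3. Keep the standard starting level and limits. The maskers contribute almost no energy near the signal and sound very unlike it, so a higher start would only add trials.
4. Subtract quiet from masked threshold, expecting a value near zero. Evidence for remote bands in this task is informal, so look at each person's first track.
5. Accept stable thresholds near quiet and continue the session, because they are the expected outcome for this block.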